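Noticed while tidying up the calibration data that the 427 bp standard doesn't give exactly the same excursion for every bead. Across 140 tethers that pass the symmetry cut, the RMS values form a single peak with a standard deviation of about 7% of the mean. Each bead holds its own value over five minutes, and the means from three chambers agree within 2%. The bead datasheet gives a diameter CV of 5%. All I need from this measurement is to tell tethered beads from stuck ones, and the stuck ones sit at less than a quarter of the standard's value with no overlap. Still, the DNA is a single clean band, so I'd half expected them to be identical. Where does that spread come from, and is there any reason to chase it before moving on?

There's no reason to chase it. A single peak with a 7% spread is normal for tethered beads, and identical DNA doesn't make identical tethers. The spread has a few ordinary sources:

1. The beads differ in size. With DNA this short, about 145 nm, excursion depends appreciably on bead radius. The dependence is weaker than proportional, so the 5% diameter CV explains some of the spread, but not all.
2. Each attachment is a little different. Antibody orientation, bead roughness and the local blocking layer all change how freely a bead can swing.
3. The measurement adds a little, through finite sampling and differences in focus and tracking precision.

Since each bead holds its value for five minutes, fixed differences like the first two probably dominate. Chamber means agreeing within 2% show that the preparation is reproducible, and the stuck beads sit more than ten standard deviations below the tethered mean.

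I'll put the cutoff at half the standard's mean RMS, keep the symmetry cut, and note the bead lot, exposure and analysis window so that the threshold carries over. If I ever need to resolve small length changes, I can compare each bead with its own baseline, which cancels much of this variation. For sorting tethered from stuck, the calibration is done.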